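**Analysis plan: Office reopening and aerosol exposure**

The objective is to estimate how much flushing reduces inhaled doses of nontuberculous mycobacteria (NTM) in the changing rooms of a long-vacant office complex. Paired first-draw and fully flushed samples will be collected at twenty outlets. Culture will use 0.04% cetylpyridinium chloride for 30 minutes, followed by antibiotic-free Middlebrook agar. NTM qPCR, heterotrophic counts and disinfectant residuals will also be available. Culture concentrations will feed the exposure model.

**Model input.** Doses will be based on presumptive CFU/L multiplied by the proportion of analyzed isolates identified as NTM, determined separately for each outlet and flush stage. In stagnant water, competitors surviving pretreatment can outnumber NTM colonies ten to one. Flushing tends to reduce that excess, so raw counts could exaggerate both the initial dose and the benefit. Correlation with qPCR will not count as validation, because stagnation can elevate both groups.

**Identification.** At least 10% of colonies will be randomly selected for MALDI-TOF, using bead-beating extraction with a mycobacterial library and positive control. Unmatched isolates will be sequenced, and failed subcultures tabulated separately. Where none of n isolates is NTM, more will be picked and 3/n used as an approximate upper share.

**Quality flags.** Heterotrophic counts in the thousands per mL, a provisional guide, will prompt repeat plating at several volumes with parallel, recovery-checked antibiotic medium.

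**Reporting.** Both concentrations, isolate numbers and qPCR will accompany each dose. Low adjusted counts with high qPCR will be labeled compromised and will not establish low exposure, since culture misses masked or killed NTM while qPCR includes dead cells.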